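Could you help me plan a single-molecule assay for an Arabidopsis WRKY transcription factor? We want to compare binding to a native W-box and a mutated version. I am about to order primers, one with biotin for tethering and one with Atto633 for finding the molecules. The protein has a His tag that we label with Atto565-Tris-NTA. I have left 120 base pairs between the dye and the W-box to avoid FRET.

Make one change before ordering: add an NdeI site about six bases from the Atto633 primer's 5′ end. Choose another enzyme if NdeI cuts either template elsewhere.

Your two labels have been reported to stick together, which could mimic binding on both templates and shrink their apparent difference. Your spacer limits FRET but leaves the dye accessible. Bleaching leaves its remains in place, and background measured away from DNA cannot capture the effect.

Load and map the templates sequentially in one field with fiducial beads. Keep exposures brief so that later disappearance means cleavage. Next, digest in the chamber with the stage still and the lasers off, for long enough that spot loss has leveled off in a pilot. Expect most spots to vanish. Rinse away enzyme, fragments, and buffer, then realign on the beads and exclude surviving spots. Only then add your factor and score the stored positions. Verify DNA retention by staining a spare chamber.

How much sticking occurs in your system is unknown, since the report was only qualitative. Expose digested and undigested mutant templates to labeled protein and, separately, to free label. If digestion makes no difference, omit it thereafter.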